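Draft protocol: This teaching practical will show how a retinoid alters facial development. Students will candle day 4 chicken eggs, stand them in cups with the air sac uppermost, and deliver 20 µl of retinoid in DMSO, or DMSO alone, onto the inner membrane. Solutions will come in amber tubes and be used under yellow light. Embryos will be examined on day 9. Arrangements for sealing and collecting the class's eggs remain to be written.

Comments: Retinoids degrade in light, but the tubes and lamps take care of that.

The unwritten part decides how long a freshly dosed specimen is left untouched. When a strong solution is applied close to fragile tissue, that interval can govern the damage, and a classroom makes it long and erratic.

In a cup, the embryo rises to lie under the air sac, probably in the path of concentrated DMSO. Minutes in that position reportedly increase mortality, though the evidence is only practical experience. A queue for wax could leave students without controls, or convince slower pairs that the retinoid is lethal. Every egg needs to be closed and turned sideways as soon as it is dosed, so I suggest these steps.

1. Give each bench its own molten paraffin and a rack that holds eggs horizontally.
2. Label the eggs first, and alternate retinoid with vehicle.
3. Disinfect, drill and dose one egg, leaving the membrane intact.
4. Seal it and lay it down within seconds, before writing anything or taking another.
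5. Collect the eggs in their racks and incubate them horizontally at 37.5°C and 60% humidity.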